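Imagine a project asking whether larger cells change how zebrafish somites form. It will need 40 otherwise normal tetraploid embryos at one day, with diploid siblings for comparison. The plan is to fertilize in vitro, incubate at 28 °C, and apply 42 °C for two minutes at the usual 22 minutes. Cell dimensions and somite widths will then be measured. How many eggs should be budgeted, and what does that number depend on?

Begin with N eggs. A fraction s stall for a cycle and then cleave regularly without acellular patches. A fraction h of those look normal at one day. The usable supply is Nsh, so the budget is N = 40/(sh).

Choosing the shock that stalls the most embryos would ignore h, which is low, around 0.3 averaged over shock times. It also varies sharply, peaking when heating starts at 18 minutes. A poor choice therefore leaves more of the sorted embryos malformed, and their defects could be mistaken for effects of cell size.

However, s might fall where h rises, so the peak doesn't prove that the product improves. Estimate it directly. Share each of several clutches equally among starts at 12, 16, 18, 20, 22 and 24 minutes. Keep one-cell and two-cell stalls, verify tetraploidy with spreads, and divide normal one-day embryos by eggs treated. That quotient is sh.

Move to 18 minutes or thereabouts if its quotient exceeds that at 22, and otherwise keep 22. Budget 40 divided by the chosen quotient.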